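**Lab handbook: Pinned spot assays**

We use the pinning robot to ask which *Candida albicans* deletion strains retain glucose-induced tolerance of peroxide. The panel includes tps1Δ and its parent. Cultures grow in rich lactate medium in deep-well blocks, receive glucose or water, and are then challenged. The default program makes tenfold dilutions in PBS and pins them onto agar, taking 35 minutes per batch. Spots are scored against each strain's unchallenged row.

1. **Qualify the reservoir liquid before screening.** Run each strain and treatment through PBS, fresh medium and 1 M sorbitol for the full 35 minutes. PBS can kill tps1Δ cells in less time, seemingly by hypoosmotic shock.
2. **Spread these samples and divide each colony count by its medium counterpart.** Spots are too coarse to reveal modest losses, and the evidence is too sparse to supply a standard correction.
3. **Do not rely on the unchallenged row.** It compensates only if challenged and unchallenged cells tolerate dilution equally. Otherwise, an unprotected mutant can score as protected on every plate.
4. **Load sterile 1 M sorbitol for all dilutions and rinses, provided recovery is good.** It supplies osmotic support. Give the parent the same liquid so that handling is comparable.
5. **Use matched prototrophs and a gentler challenge for tps1Δ.** Uridine auxotrophy may affect trehalose synthesis, and blank rows hide changes. Keep each strain's dose equal across pretreatments.
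6. **Repeat earlier PBS runs before calling TPS1 dispensable.** Apparent glucose protection can vanish under these revised conditions.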